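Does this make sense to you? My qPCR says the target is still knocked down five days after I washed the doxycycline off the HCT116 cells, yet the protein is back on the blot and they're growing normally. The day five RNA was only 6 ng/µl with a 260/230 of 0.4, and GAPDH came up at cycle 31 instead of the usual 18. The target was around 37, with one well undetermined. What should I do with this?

I wouldn't believe that qPCR result. The day five RNA prep has failed, and the blot and normal growth both suggest that the cells have recovered.

GAPDH is 13 cycles late, equivalent to roughly 8,000-fold less amplifiable template. A target at 37 with an undetermined well is at the detection limit, so normalising it gives no meaningful knockdown value. The likely cause is poor RNA recovery, perhaps with guanidine or phenol inhibiting the reactions, although 260/230 is unreliable at 6 ng/µl.

1. Exclude this measurement as a technical failure and extract again from a spare pellet, or repeat the washout with untreated and continuously induced controls.
2. Lyse about a million cells, use a column with DNase treatment, add an extra wash and a dry spin, and elute in 30 µl. You should comfortably exceed 100 ng/µl, with a 260/230 near 2.
3. Reverse transcribe equal amounts, around 500 ng, and include no-RT and no-template controls. Only interpret the target if GAPDH is within about a cycle across samples.

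If this sample is irreplaceable, clean and concentrate it, then remake the cDNA alongside a known good RNA, though there may be too little to rescue. If your question is simply whether the protein returns, a properly loaded blot already answers it.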